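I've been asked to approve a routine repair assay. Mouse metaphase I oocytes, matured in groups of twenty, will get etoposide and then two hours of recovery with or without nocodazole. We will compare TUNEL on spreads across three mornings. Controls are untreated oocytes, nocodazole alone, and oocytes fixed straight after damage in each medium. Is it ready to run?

I notice that success is defined as a signal disappearing, in samples whose physical state may diverge. Covering a target dims it just as removing it does. Amyloid fibrils grown with an amphipol polymer can be plentiful while their reporter dye hardly glows, possibly because polymer blocks the dye's grooves.

My fibrils would be the breaks, and my dye the TUNEL enzyme. If chromatin shuts the enzyme out, I would credit the drug with improving repair.

That is the known hazard here. Bivalents that are damaged and then left without microtubules lose their organisation, and can label more weakly than repairing controls while still broken, probably through restricted access. None of our controls combines damage with recovery in the drug, so all could pass.

It isn't ready, then. I'll add scoring of cruciform bivalents and cohesin and condensin axes, and split every group between TUNEL and alkaline comets. If the nocodazole-recovered oocytes show dim, disorganised spreads but persistent tails, I'll report undetected damage.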